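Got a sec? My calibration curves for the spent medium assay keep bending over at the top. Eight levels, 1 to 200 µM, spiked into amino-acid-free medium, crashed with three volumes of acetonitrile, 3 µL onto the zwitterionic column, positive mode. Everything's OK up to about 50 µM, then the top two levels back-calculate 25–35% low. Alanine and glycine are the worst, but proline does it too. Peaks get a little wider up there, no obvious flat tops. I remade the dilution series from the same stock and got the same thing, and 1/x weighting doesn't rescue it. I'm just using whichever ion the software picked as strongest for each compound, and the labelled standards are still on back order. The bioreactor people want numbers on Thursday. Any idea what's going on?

You're most likely saturating the electrospray, with a little column overload explaining the wider peaks. The amino acids compete with each other and the medium's salts for charge, which bends the curve without flattening peaks. Weighting can't fix that.

First check which ions the software chose. In salty medium the strongest may be a sodium adduct, whose response can level off as sodium becomes limiting. You want [M+H]+, at m/z 76 for glycine, 90 for alanine and 116 for proline. If you have full scans, re-extract those today. Detector saturation is less likely, but if the carbon-13 peak stays linear while the main one bends, that's your cause.

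Then dilute the whole set of crashed calibrators fivefold with 75% acetonitrile and inject the same 3 µL. If the curve straightens, treat the samples identically, checking that your lowest level is still measurable.

For Thursday, the safest route is to calibrate from 1 to 50 µM with at least six levels, diluting high samples in amino-acid-free medium before the crash so the salts stay matched. Fresh medium often contains millimolar amino acids, so try both tenfold and hundredfold dilutions. Without labelled standards, check that two in-range dilutions agree within 15% and that a few spiked spent samples recover 85 to 115%. Use standard addition for any analyte that fails.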